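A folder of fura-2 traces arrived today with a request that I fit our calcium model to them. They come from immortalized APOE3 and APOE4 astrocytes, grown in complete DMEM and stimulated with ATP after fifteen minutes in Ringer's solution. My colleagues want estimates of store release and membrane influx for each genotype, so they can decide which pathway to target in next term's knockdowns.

Before fitting, I have to ask what state these cells were in. Fifteen minutes in Ringer's is well past the 2-5 minutes it takes for serum removal to boost both release and influx in APOE3 cells. Their peaks more than double, reaching APOE4 levels. My parameters would absorb that change and could steer us away from the right pathway.

I'll request new recordings from at least three passages, with 10% FBS in the washes, the 20-30 minute de-esterification, the 37°C perfusate and the 100 µM ATP. I also need matched five-minute withdrawals and five-minute returns to serum. The effect is documented for just one pair of lines, so I want to see it reverse in ours and hold with another lot.

From background-subtracted F340/F380, I'll take rest, peak rise and the fraction remaining at 20 seconds, test the genotype-by-medium interaction, and fit each bath separately. Knockdown candidates will come from the serum fits. Today's folder gets labeled as the withdrawal condition.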